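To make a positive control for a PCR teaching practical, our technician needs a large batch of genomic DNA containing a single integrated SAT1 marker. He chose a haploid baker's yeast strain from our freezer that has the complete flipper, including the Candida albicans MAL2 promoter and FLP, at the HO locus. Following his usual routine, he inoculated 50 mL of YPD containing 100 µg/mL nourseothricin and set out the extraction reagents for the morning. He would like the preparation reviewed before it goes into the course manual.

The flask is the step to change. With this cassette in its genome, S. cerevisiae does not grow efficiently in liquid containing nourseothricin, so a perfectly good stock may give him too little DNA. The same cells can be propagated on selective plates.

A drug-free flask would create another problem. Glucose does not reliably silence the MAL2 promoter in this yeast, and cells that have excised the very sequence he wants could build up. Ongoing excision may also explain the weak growth in broth, but that has not been tested.

The manual should give these steps.

1. Streak the frozen stock on YPD agar with 10 or 75 µg/mL nourseothricin, beside the unmarked parent. Use a concentration at which the parent fails and the marked strain thrives. The 100 µg/mL familiar from natMX work may not suit it.
2. Keep the plates at 28–30 °C until colonies appear, normally after two or three days.
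3. Spread a colony over roughly 2 × 2 cm of fresh selective agar and incubate for one or two days. Make additional patches to supply a whole class.
4. Scrape the growth into water for extraction. Put some directly into 15% glycerol at −80 °C, and revive it on selective agar next year.
5. Amplify both cassette junctions. Since a mixture would also pass, run primers flanking the cassette and look for the shorter product left by excision.
6. Plate equal volumes of a diluted cell suspension with and without drug. Divide the selective count by the plain YPD count to estimate the fraction retaining the marker.

If a liquid step cannot be avoided, he should keep it brief, omit the drug and regard the cells as possibly mixed.

The broth problem is a qualitative observation in W303, and the patch timings are practical suggestions. He should check the yield from one patch of his own strain before scaling up.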